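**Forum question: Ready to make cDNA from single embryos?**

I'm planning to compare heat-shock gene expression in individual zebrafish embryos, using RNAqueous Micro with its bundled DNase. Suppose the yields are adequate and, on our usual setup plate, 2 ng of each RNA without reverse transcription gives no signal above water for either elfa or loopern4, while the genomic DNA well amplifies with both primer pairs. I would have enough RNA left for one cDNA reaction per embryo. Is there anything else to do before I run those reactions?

**Best answer:** No, you would be ready. RNAqueous preparations from one or two embryos ordinarily keep genomic DNA after the bundled DNase, and an ordinary gene assay can overlook traces of it. That is why people add a digest or choose RNeasy Plus Micro. Your plate, however, includes loopern4, a multicopy repeat that picks up such traces. With both assays no higher than water and the genomic control working, these particular preparations have passed the sensitive test. Use the remaining RNA for cDNA and run your heat-shock comparison as planned.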